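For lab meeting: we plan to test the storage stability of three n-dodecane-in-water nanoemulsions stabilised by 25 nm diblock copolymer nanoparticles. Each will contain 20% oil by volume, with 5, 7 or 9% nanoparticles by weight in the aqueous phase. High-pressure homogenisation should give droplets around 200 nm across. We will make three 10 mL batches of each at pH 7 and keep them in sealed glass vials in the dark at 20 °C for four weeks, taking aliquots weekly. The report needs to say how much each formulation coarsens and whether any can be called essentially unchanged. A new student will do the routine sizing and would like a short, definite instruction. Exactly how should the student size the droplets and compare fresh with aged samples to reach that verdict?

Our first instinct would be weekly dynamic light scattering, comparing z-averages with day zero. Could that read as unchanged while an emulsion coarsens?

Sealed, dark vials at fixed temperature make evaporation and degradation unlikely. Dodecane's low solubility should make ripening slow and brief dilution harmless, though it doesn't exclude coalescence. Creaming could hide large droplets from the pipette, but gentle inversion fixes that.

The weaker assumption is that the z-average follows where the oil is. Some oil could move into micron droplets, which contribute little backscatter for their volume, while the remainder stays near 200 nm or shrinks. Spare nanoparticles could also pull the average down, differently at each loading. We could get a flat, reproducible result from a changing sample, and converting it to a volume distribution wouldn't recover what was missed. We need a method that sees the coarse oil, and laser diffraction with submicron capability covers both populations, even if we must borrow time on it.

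Which features should decide the verdict? If some droplets shrink while others grow, the median could stay put, and a second population could form well below a micron. We therefore need to compare the whole curve, including its width.

Our instruction is: "On day zero and weekly, invert each vial gently ten times and take three aliquots. Dilute in pH 7 water to the same low obscuration, without filtering or sonicating, and measure by laser diffraction with fixed Mie settings. Overlay each cumulative volume distribution on that batch's fresh one. Record the volume mean, the distribution's standard deviation, D90 and any new shoulder or peak."

We report each change as a mean and range across the three batches. A formulation is essentially unchanged only if mean, width and D90 all stay within replicate scatter and no tail or second population appears. Broadening counts as ageing even when the average is steady.

Our one precaution is to confirm on day zero that repeat aliquots agree within a few percent, since noisy readings would make passing too easy. We can be fairly confident of detecting appreciable coarsening, but cannot predict whether any loading will pass.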